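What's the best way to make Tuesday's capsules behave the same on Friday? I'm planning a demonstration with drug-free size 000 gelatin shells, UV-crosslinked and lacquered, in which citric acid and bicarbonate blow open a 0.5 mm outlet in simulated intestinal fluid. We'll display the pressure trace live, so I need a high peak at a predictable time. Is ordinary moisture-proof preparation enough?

Add an enteric covering and a gastric wait before you rely on dried ingredients. Stable timing requires dried acid, but in uncovered capsules that slows pressurization and takes away over half your peak. Extra soaking of the outlet is the likely reason, with stretching under load another possibility. The recipe works either way.

Vacuum-dry the acid for three nights at 55 °C and desiccate it for a week. Beside the powder, swap the lacquer for Tecoflex, applying six coats at 2.2% w/w followed by three at 7.5%. Put three coats of 7% w/w Eudragit L100-55, about 13 mg in total, over body and outlet. Load 191 mg acid and 228 mg bicarbonate, assembling and foil-pouching at 15–19% relative humidity. Store at room temperature with no desiccant.

The Eudragit and the wait jointly give two to three times the pressure. Tecoflex improves on that, though it is no help on its own. Shells can split after roughly an hour in simulated gastric fluid, so on Friday give them 30 minutes there, then move them to intestinal fluid.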